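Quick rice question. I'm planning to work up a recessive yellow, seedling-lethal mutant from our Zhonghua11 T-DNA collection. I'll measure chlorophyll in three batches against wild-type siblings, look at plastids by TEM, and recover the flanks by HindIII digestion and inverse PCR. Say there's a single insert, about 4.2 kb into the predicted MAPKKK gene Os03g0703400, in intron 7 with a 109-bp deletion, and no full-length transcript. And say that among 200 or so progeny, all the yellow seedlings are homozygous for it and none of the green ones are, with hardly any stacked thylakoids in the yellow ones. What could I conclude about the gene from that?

Perfect cosegregation in about 200 progeny would put the causal lesion at the insert or within roughly 1–2 cM of it, and the missing full-length transcript shows that the gene really is disrupted. Could the T-DNA be acting through a neighbour instead? Activation by its promoters or enhancers would usually be dominant, whereas your phenotype is recessive. It would have to shut down a neighbour badly enough to kill seedlings, from 4.2 kb inside another gene, with a deletion of only 109 bp. That is much less likely than loss of the gene it has demonstrably broken, so it wouldn't change my reading.

Low chlorophyll and scarcely any grana would indicate defective chloroplast development, with death expected once the seed reserves run out. Complementation or an independent allele would be the usual formal proof. You would have strong evidence that Os03g0703400 is required for normal chloroplast development, including chlorophyll accumulation and thylakoid stacking, and that its loss causes the yellow, seedling-lethal phenotype.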